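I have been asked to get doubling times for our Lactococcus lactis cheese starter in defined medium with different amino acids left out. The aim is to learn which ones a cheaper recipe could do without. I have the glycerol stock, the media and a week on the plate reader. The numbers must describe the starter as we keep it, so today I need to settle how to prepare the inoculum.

Ordinarily I would adapt cells through defined-medium overnights, but that can change their genotype. In *Streptococcus agalactiae*, one to three can enrich mutants of the fatty acid synthesis repressor FabT, which is why Todd Hewitt preculture is preferable there. I cannot assume that *Lactococcus* behaves alike, so I will check. I will preculture in its usual rich broth, M17, wash twice, and introduce defined medium only at the end, leaving the first two doublings out of my fits. Then I will compare bulk *fabT* traces before and after growth for new double peaks.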